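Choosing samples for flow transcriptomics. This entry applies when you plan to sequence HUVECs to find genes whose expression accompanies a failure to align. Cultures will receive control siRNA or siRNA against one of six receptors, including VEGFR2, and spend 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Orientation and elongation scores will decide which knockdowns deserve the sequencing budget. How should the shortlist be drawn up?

Each score arises from a knockdown acting in a particular basal medium. For unknown reasons, VEGFR2 silencing suppresses alignment and elongation in M199 but spares both in EBM-2, so this shortlist would miss it.

1. Shear same-donor controls and knockdowns in both media, with 2% serum, no growth supplements and equal shear, so that only the base differs.
2. Verify silencing and intact monolayers, because either failure distorts scores.
3. Compare knockdown effects between media, since other receptors need not follow VEGFR2.
4. Shortlist hits from either medium, and sequence each where its phenotype appears. For VEGFR2, use M199.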